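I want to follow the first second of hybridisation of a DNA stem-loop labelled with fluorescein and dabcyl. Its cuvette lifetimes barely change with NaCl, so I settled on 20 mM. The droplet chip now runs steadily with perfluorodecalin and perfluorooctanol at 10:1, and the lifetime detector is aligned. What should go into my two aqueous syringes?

Put stem-loop in one and complement in the other, both in 150 mM NaCl, 25 mM Tris (pH 7.5) and 0.2 mM MgCl2. Insensitivity to salt in a cuvette does not guarantee the same in these droplets, where low salt can distort the decay, apparently through the interface. Raising the salt removes that distortion. Before collecting kinetics, verify that stem-loop and finished duplex each give matching lifetimes and amplitudes on and off the chip. The threshold may differ for your probe, so keep adding salt in both formats if they disagree.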